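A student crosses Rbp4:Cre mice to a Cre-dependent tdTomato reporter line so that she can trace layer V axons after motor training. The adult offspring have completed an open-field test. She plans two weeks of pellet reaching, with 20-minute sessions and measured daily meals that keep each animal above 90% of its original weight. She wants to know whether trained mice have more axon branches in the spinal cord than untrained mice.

Rbp4:Cre recombines in the liver as well as the cortex, and the consequences depend on which allele it acts upon.

Question 1. When would that expression force a change in behavioral testing?

Answer. It does so when Cre turns on activated MEK1, which enlarges the liver. Such mice may die on modest rations, so they are fasted for only 2-4 hours before a 5-minute session, and their low activity cannot be assumed to be cortical. Other growth-regulating alleles call for their own liver check.

Question 2. Does the concern extend to this student's animals?

Answer. It does not. Her only Cre-dependent allele is tdTomato, an inert label. Liver cells may fluoresce, but their growth signaling has not been altered.

Question 3. How should she proceed?

Answer. She should use the measured meals and 20-minute sessions as planned, with routine weighing and welfare checks. Untrained mice should receive the same diet, and branches should be counted blind to group. She can read her open-field data in the ordinary way.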